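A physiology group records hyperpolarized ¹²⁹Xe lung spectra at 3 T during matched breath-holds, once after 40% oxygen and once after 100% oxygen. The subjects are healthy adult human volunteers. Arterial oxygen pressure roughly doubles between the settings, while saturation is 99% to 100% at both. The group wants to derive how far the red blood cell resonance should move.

Use the usual human saturation calibration and predict little movement. Xenon rapidly samples its surroundings inside red cells, so its frequency reflects the mixture of oxygenated and deoxygenated hemoglobin. Write shift = f(S), where f increases with saturation S. Then the change is approximately f′(S) × ΔS. Here ΔS is at most about 0.01, making the expected change small.

A calibration against oxygen pressure is needed in pigs, whose resonance falls with oxygenation and seems to continue falling after saturation. These spectra come from people, so the ordinary derivation stands.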